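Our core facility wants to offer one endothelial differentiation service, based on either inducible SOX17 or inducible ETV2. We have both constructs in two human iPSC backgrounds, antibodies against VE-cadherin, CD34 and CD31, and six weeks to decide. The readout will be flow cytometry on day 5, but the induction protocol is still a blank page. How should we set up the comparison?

Best answer: Whatever goes on that page could choose the winner for you. Where two methods respond differently to routine details, standardising those details can quietly favour one, and the gap then gets reported as a difference in intrinsic strength.

These two factors do respond to such details, though the causes are unknown. Choose LaSR basal, and ETV2 may deliver around 30% conversion when it could exceed 90% in plain DMEM/F12. Omit a passage, and in some lines SOX17 delivers almost no VE-cadherin-positive cells when it could deliver over 40%. Either factor could lose unfairly.

So compare them over a small grid of three base media, LaSR basal, mTeSR and plain DMEM/F12, each with and without replating. Keep insulin out of the DMEM/F12, as it lowers ETV2 conversion, and hold maintenance medium and added growth factors constant. Induce for three days with at least 500 ng/mL doxycycline. For the replated half, dissociate with Accutase on day 2 and seed roughly 18,000 cells/cm² on laminin-511 fragment, with doxycycline and 5 µM Y-27632. Score your three markers individually against uninduced controls, and count converted cells per starting cell, allowing for the fraction replated. Since SOX17 gives little CD31 without FGF2 and benefits from longer induction, try both factors with 25 ng/mL FGF2 from day 2 and four or five days of doxycycline, then compare each at its best and confirm the choice in your second background.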